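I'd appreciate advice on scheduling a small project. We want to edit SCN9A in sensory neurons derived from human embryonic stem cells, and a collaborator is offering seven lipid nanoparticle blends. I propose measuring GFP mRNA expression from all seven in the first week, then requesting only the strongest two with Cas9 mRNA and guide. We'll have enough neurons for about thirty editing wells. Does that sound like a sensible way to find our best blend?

Request all seven blends with the editing cargo, and let sequencing decide between them. Your best editor could be among the five you intend to drop. With stem-cell-derived human neurons, a severalfold advantage in fluorescence can go with editing that is under half that of a dimmer rival.

Keep the first week's GFP experiment as a check on delivery and obvious toxicity.

Next, set up three wells per blend, which uses 21 of your thirty. Hold the chemically modified guide and the RNA dose constant. Equal masses of Cas9 mRNA and guide, totalling 125 ng for 20,000 cells in 100 µL, will serve.

Book a single harvest fourteen days after dosing. Neurons acquire insertions and deletions slowly, so a reading after only four days would fall short of the final figure. Assess survival, then sequence the SCN9A site.

Leave room in the schedule to retest the front-runner with remade particles and new cells before any large request. Adopt the blend with the highest editing among those your neurons tolerate.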